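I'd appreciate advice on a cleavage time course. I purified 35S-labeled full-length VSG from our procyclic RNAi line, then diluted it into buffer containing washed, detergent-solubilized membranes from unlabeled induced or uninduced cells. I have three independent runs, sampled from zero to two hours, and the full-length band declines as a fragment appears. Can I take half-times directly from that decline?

Yes, use the ordinary fit. Trouble arises when living cells keep incorporating radiolabel after a dilution chase, as some procyclic RNAi lines do, masking precursor loss. That calls for cycloheximide at the start of the chase. Your VSG was purified before the clock started, and the reaction cannot make more, so the drug would have nothing to stop.

Keep the early samples and divide each full-length signal by its starting value. Fit F(t) = exp(−kt), check that the curve follows the points, and report ln(2)/k with a confidence interval as the cleavage half-time for each condition.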